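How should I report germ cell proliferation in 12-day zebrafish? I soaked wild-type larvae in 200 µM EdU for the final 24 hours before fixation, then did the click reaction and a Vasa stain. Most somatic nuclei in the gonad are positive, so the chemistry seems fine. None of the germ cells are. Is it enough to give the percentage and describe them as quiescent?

The usual move is to treat labeled soma as the positive control, but it cannot vouch for germ cells. At about 8–13 days, immersion can label most gonadal soma and miss an expanding germline entirely. Poor incorporation is suspected but unproven, and reports are mixed. Check your own fish by counting germ cells at two-day intervals from day 8 through 14. Rising numbers with zero labeling mean the assay failed.

Measure phospho-histone H3 (pHH3) instead, as it needs no analog:

1. Fix overnight in 4% paraformaldehyde at 4°C, then hold in −20°C methanol for at least 16 hours.
2. Rehydrate, permeabilize with proteinase K, and block.
3. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C, keeping a no-primary control.
4. Reveal pHH3 with an HRP secondary and tyramide, and Vasa with a fluorescent secondary.
5. Image whole gonads and report 100 × double-positive cells / Vasa-positive cells as a relative index.

Be sure to count nuclei stained throughout, even without obvious mitotic figures. With amplification, that should give you plenty of positives.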